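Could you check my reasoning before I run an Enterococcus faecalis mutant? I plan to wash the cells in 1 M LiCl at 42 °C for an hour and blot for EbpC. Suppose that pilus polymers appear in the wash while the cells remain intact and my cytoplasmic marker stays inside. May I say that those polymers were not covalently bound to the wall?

Yes. Fractionation misleads when a pilin resists washing and appears only after wall digestion. That can happen in enterococci without any sortases, so it calls for a sortase-null comparison. Your polymers would be coming off intact cells in a wash that cannot break the bond to peptidoglycan, so your reading needs no additional strain.

Run the wash as planned, load it beside a buffer-only sample at equal cell equivalents, and show the cytoplasmic marker. Report the released polymers as not covalently wall-bound.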